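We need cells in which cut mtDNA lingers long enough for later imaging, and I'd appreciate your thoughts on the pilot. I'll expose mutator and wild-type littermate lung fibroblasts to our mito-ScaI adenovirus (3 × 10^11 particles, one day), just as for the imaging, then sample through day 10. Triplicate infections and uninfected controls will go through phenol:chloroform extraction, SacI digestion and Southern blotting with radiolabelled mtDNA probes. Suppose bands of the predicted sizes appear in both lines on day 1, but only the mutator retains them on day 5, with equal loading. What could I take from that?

Let's start with what the blot assumes, which is that the mtDNA was intact before we cut it. Mutator cells already carry linear, deleted molecules, and these could pass for lingering fragments. But they would have to match the predicted ScaI/SacI sizes and be absent from our uninfected mutator lanes, so we can readily tell them apart.

Next, could the difference be peculiar to ScaI's blunt ends or fragment sizes? Those might affect clearance rates, which would matter for a claim about all breaks. Here both lines receive the same cuts, and we will image with the same enzyme and exposure, so even a ScaI-specific effect serves us.

We might also wonder whether the mutator simply got more cutting. The day 1 bands show that delivery worked in both lines and give each its own baseline. A modest difference in infection is unlikely to explain retention versus disappearance, whereas losing polymerase gamma's exonuclease, which helps degrade linear mtDNA, explains it well.

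So we can take it that ScaI-cut mtDNA persists longer in these mutator fibroblasts, most likely through slower degradation. They suit the imaging, with a window extending to at least day 5, and the later samples will show how much longer we have.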